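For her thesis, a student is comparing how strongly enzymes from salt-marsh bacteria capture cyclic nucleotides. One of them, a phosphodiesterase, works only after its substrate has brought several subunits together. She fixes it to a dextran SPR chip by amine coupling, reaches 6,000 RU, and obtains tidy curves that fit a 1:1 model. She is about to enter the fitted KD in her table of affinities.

Question 1. Is her value more likely to overstate or understate the binding strength?

It is more likely to understate it. Although enclosing a substrate between subunits sounds stabilising, close neighbours can also form working enzyme. Products wash away, and the software treats this as unbinding. KD is multiplied by roughly 1 + f × kcat/koff, with f the fraction of bound substrate in active oligomers. For tight binders, that factor can reach tens.

Question 2. What should she measure before filling in the table?

She should measure KD at about six decreasing protein densities, using both the substrate and an analogue that HPLC shows the enzyme cannot cut. A falling substrate KD beside a steady analogue KD points to turnover. She should enter the substrate's low-density plateau, after checking that the analogue gives a similar number.

Question 3. Could she simply divide by a standard correction?

No. The evidence is slim, and the factor depends on each enzyme's rates and packing. For another check, she can obstruct assembly by tethering the protein through one biotin on its stacking face, opposite the pocket.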